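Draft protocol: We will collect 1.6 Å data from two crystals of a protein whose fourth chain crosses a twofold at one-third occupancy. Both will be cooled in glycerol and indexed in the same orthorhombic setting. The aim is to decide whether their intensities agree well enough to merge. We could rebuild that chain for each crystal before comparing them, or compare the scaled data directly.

Comments: A partly occupied chain on a symmetry axis is averaged with its mate. Superimposed alternatives mislead anyone assigning density to atoms, which is why such chains are worth rebuilding in a temporary supercell.

The overlap will be present here too, but this decision assigns no density. It rests on measured intensities, which no rebuilding can change. If the crystals differ in their disorder enough to affect merging, that will appear in the intensities themselves. Take the direct route, in the measured cell.

1. Integrate each data set and compare the cell dimensions.
2. Scale them together and calculate their correlation by resolution shell.
3. Merge them if they agree about as well as their internal errors allow.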